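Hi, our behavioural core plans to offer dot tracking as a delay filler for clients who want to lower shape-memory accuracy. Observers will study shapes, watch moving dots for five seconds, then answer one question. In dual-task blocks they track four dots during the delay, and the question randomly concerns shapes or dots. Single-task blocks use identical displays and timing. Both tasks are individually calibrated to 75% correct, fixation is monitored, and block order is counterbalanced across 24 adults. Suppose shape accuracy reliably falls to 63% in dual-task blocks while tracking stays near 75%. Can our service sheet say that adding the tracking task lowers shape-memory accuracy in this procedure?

The proposed statement is a causal claim about one procedure, so it requires that the two kinds of block differ only in the added task and what that task entails. Displays and timing are identical, which excludes extra visual stimulation or a longer delay as explanations. Fixation monitoring addresses gross differences in eye movements, and counterbalancing prevents practice or fatigue from systematically favouring one condition.

Calibration to 75% leaves room for accuracy to move in either direction. Calibration estimates can drift, but the design includes measured single-task blocks, and the reliable fall is taken to be relative to those. Tracking that stays near 75% shows that observers really performed the added task. Its lack of a matching decline may mean that they prioritised the dots, but a cost to shape memory does not have to be reciprocal to be real.

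The strongest objection is that dual-task blocks change more than the activity during the delay. Observers know that shapes may not be tested, so they may encode them less thoroughly, and they must wait to learn which question to answer. Either could contribute to the drop. This would matter if the sheet claimed that tracking disrupts memory maintenance, or that the tasks share a storage resource. However, divided priorities and question uncertainty are part of adding tracking in this procedure, and clients using it will get those same ingredients. The wording asserts no mechanism and makes no promise about other designs.

None of these risks undermines the statement as worded. The service sheet can say that adding the tracking task lowers shape-memory accuracy in this procedure, here from about 75% to 63%.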